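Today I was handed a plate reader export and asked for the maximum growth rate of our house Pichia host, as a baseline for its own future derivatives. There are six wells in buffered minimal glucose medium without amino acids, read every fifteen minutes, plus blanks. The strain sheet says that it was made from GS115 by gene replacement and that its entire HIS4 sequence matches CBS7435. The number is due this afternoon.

I will fit ln(blank-corrected OD) against time over each well's exponential stretch, within the reader's linear range, and average the slopes.

Does the ancestry change anything? With X-33 it would, since that GS115 descendant has a faulty His4 (C557G) and needs histidine in preculture and culture to reach full speed. Our host's HIS4 is sequenced and wild type, so this medium is fine and the data stand. A species reference would require Y-11430, given GS115's many other mutations, but I only need this host's own rate. I can start fitting.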